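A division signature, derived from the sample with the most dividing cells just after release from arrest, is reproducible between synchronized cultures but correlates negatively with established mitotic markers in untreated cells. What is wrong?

Most likely you chose the wrong sample. Mitotic transcripts can peak before visible division, so the sample with the most dividing cells may already express the next growth phase, reversing the signature. Arrest may also distort the first cycle, and both effects reproduce just as well as mitosis does.

I'd consider these causes in order:

1. The comparison points backward. If your baseline was a G2 or mitotic block, or a later sample approaching the next division, it may be richer in mitotic transcripts than your chosen sample. Compare against samples spanning the whole cycle instead.
2. Responses to the block, washout and fresh medium dominate. In untreated cultures, stress and arrest genes tend to be highest in slow or noncycling cells. Look for stress and immediate early genes near the top of the list, such as CDKN1A, ATF3 and FOS in mammalian cells. If they're there, rebuild the signature using only genes that also track division without that treatment.
3. The sign or scoring is wrong. Confirm the direction of the contrast, and that upregulated and downregulated genes weren't pooled into one list.

The quickest test uses data you already have. Plot cyclin B, PLK1 and CDC20, or your organism's equivalents, in the original samples. If they're higher in your chosen sample but have negative weights, the contrast is flipped. If they're lower than at baseline, suspect timing. If they rise but are outranked by stress genes, suspect recovery.

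For the next attempt, collect eight to twelve points per cycle over two cycles, with arrested and mock-washed asynchronous controls, and measure DNA content and mitotic index at each. Look for genes that rise before the second division and fall afterward, even if they missed the first. In cold-shocked Dictyostelium, try 5 to 7 hours after release against the growth phase at about 3 hours. Those windows are provisional and specific to that system, so set yours by where markers from untreated cells peak. If synchrony fades too quickly, sort untreated cells by DNA content and derive the signature from those fractions. Either way, validate it in untreated cells that played no part in choosing the genes or windows.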